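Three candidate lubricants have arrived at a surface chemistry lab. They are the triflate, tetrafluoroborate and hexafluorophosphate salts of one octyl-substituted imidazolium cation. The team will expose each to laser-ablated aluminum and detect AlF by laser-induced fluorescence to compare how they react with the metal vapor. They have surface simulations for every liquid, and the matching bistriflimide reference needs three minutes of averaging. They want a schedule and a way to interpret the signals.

**1. Where should the expected signals come from?**

They should come from measurements on each anion. Scaling the reference by simulated fluorine exposure assumes that all exposed fluorine gives AlF equally well, yet anion identity can shift the yield more than tenfold even between similarly exposed trifluoromethyl groups.

Define r as the signal relative to bistriflimide with the same cation. Start with 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate, which performs well despite low exposure. These planning values rest on one apparatus and few liquids, so recheck them locally. They do not cover hexafluorophosphate. Give it a pilot run, allowing for a signal more than tenfold below its exposure prediction.

**2. How should the team schedule and collect the data?**

Multiply the reference time by 1/r when signal shot noise dominates and by 1/r² when background dominates. At r = 0.10, triflate needs 30 minutes or five hours, while tetrafluoroborate needs about as long as the reference.

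Start weak producers at high fluence, around 42 J/cm² at 532 nm, because they may be unquantifiable at low settings. Alternate sample and reference at identical fluence. Integrate over ablation–probe delay, stopping before wall-scattered AlF returns. If a yield is unexpectedly weak, repeat it with independently sourced liquid verified by proton and fluorine NMR.

**3. Does a weak signal mean that the octyl chains cover the fluorine?**

It need not. Projectiles carrying several electronvolts probably penetrate the alkyl layer. Measure at two fluences and compare the yield ratios with two limits, each normalized to the reference. One is bulk fluorine number density. The other is fluorine's fraction of solvent-accessible area, counting only atoms first struck by a 0.18 nm radius probe dropped along the beam direction.

Expect bistriflimide and tetrafluoroborate generally to lie nearer the bulk limit. Movement toward the surface limit at lower fluence suggests shallower sampling, whereas a yield far below both points to chemistry.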